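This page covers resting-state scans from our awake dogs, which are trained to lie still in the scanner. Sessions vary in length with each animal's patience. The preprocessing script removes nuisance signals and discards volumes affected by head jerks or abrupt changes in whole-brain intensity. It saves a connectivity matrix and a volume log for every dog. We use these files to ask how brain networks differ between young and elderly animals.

1. Record each dog's mean displacement over retained volumes, discarded count and proportion retained. A dog that jerks often but otherwise lies still has an unremarkable mean, so motion alone can miss damaged data.

2. Correlate all three measures with every connection across dogs, separately by scanner, because scanner differences can confound the result.

3. Permute each measure across dogs to see what chance produces. Aim for over 95% shared area between observed and null correlation densities on all three, since motion can pass while data loss fails.

4. After any failure, revisit denoising and inspect the scans. Exclude corrupted or unalignable images, retention below Q1 − 3 × IQR, and motion above Q3 + 3 × IQR, where IQR is the interquartile range. Use proportions because counts penalise long sessions.

5. Retest. If necessary, remove the lowest-retention dogs singly until all checks pass. Needing many removals means the denoising should change.

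6. Finalise this before comparing ages, so the answer cannot steer exclusions. Report overlaps before and afterwards, as the cutoff is only a convention borrowed from limited human work.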